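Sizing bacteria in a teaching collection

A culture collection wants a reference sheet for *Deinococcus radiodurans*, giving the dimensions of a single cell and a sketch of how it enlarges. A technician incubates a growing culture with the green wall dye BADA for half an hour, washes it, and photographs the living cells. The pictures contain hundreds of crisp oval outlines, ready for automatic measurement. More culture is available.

In this preparation, one green outline can enclose two cells. BADA marks the outer wall but leaves septa essentially dark, although they are growing, so sizing the ovals can merge sisters.

Make the partitions visible before measuring anything. Give exponential cells about 30 µM BADA for 30 minutes at 30 °C, including 15 µM Nile Red for the final 15 minutes. Wash, image, and view the channels separately. Nile Red crosses membranes and reveals the septa, so take cell boundaries and dimensions from the red image.

The dark septum also provides a landmark for the growth sketch. In newly separated, symmetric pairs, record one cell's green arc and red-only septum. Incubate the washed culture for one doubling, then record the green and red-only lengths around the outside of equivalent daughter pairs, omitting their new septa. Provided the dye stays put, added green length represents peripheral expansion, and added red-only length represents expansion of the former septum.

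This staining pattern has limited documentation and no established cause. Check it against a membrane stain for each new species or dye.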